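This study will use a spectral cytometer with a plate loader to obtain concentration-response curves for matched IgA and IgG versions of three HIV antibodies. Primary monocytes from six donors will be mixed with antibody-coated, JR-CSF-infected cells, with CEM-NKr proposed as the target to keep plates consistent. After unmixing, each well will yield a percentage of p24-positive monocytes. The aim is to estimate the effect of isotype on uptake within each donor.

**Target selection.** Curve fitting will wait until a target has been qualified. Infected CEM-NKr cells can leave primary monocytes at background with antibodies that are clearly active against infected primary CD4+ T cells. Spectral unmixing cannot recover absent uptake, and two flat curves would falsely suggest equivalent isotypes.

Because laboratories report conflicting outcomes, the first plate will carry both targets with the same monocytes. Each will receive a known active IgA, irrelevant IgA and no antibody. A target qualifies if the active IgA clearly exceeds background. If both qualify, CEM-NKr will be retained. If neither does, antibody binding and CD89 expression will be examined. If this plate cannot be run, primary CD4+ T cells will be used.

**Measurement.** Wells will contain 30,000 coated targets and 90,000 labeled monocytes, incubated for three hours at 37°C. Surface CD3 will flag attached targets, and no-antibody wells will define the p24 gate.

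**Analysis.** Matched irrelevant-antibody percentages will be subtracted at each concentration from 0.05 to 1 µg/mL. Corrected IgA and IgG curves will then be compared within donors on the selected target.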